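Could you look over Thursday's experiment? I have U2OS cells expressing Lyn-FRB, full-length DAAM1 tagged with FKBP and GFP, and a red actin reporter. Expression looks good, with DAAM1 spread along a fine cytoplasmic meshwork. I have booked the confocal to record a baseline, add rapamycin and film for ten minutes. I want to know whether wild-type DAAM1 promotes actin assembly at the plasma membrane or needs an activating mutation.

Plan to free DAAM1 from actin first. The network appears to hold it back, so rapamycin alone may barely move it, and you could mistake that for autoinhibition.

After your baseline, add 1 µM rapamycin together with 500 nM latrunculin A. Film at least once a minute for about 15–20 minutes, until micron-sized actin nodes appear and DAAM1 lines the membrane. Then wash three times within about three minutes in warm medium containing 1 µM rapamycin but no latrunculin. Resume filming immediately, because actin starts regrowing within two to three minutes.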